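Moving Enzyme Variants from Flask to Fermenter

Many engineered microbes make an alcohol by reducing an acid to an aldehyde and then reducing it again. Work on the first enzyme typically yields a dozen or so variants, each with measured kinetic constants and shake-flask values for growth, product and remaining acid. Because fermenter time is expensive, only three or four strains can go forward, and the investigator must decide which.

Residual acid can result from either too little enzyme activity or too much. A sluggish enzyme leaves substrate untouched, whereas an overactive one produces aldehyde that damages the cell and can be oxidized to acid again. The second problem may emerge only at the higher flux of a fermenter. Ranking by speed or flask conversion can therefore discard the eventual winner, which may be as much as an order of magnitude less efficient than its parent.

Use flasks only to eliminate failures. Retain every variant with normal growth and roughly wild-type titer, judged against replicate scatter, whatever acid it leaves. Calculate v = kcat × S/(Km + S) at several plausible substrate concentrations, express it relative to wild type, and compare kcat/Km as well. Alongside a wild-type control, ferment the best flask producer, the slowest retained variant, and one in the largest remaining activity gap.

Record product, acid and biomass over time, and confirm the leader by replication and in fed-batch. Support for slow variants is sparse. Including one tests whether lower activity helps this particular pathway.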